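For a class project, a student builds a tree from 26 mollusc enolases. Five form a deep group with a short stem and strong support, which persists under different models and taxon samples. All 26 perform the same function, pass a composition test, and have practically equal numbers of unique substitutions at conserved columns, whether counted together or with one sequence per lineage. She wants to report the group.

**When can strong support merely reflect ancestral similarity?** This happens when rates differ. Faster lineages attract each other, leaving the slowest grouped by residues they never lost. Divergence ranked without the tree then predicts membership.

**Does that apply here?** It does not. The substitution counts are even, including when close relatives cannot hide each other's changes, so there is no slow set to leave behind.

**What should she report?** She should present the clade with its support, provisionally as for any single protein, since it has passed the usual checks.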